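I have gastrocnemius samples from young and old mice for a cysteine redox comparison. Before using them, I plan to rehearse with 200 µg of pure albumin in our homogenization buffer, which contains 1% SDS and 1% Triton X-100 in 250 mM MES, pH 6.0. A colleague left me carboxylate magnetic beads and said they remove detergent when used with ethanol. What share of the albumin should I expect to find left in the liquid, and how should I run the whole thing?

Expect under 10%, or less than 20 µg of your 200 µg. The muscle homogenates should also bind well, and neither needs its pH raised.

On paper you could argue that most of the albumin will remain dissolved. It withstands a good deal of ethanol when folded, its SDS coat has the same charge as the beads, and this procedure, called SP3, is normally run at pH 7 or above. That argument can exaggerate the loss severalfold. Your albumin is denatured, and ethanol most likely weakens its hold on SDS and deposits it on the beads as aggregates, with the strong buffer damping repulsion. That mechanism is unproven, and you should not conclude that acidity improves binding.

For the rehearsal, make the albumin up to 200 µl in your buffer. Add 2 mg of beads as 40 µl of a 50 µg/µl suspension and mix for five minutes. Follow with 400 µl of absolute ethanol, five minutes of shaking and two minutes of magnetic separation. Transfer the liquid to a clean tube. Give the beads two 80% ethanol washes, then digest on them in 50 mM HEPES at pH 7.7 with 2 µg of trypsin plus 2 µg of Lys-C. Take off the digest, elute once more and pool.

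Your binding loss is the liquid's protein concentration times 0.64 ml, divided by 200 µg. A 10% loss would therefore read only about 31 µg/ml, so use a gel or standards containing identical detergent and ethanol. Should the loss greatly exceed 10–20%, check background signal, final ethanol content and bead mass, along with DNA shearing for tissue. Keep peptide recovery as a separate figure, which can be near half even when all is well.

For the muscles, homogenize with 100 mM N-ethylmaleimide, withholding it from total-thiol controls. Shear the DNA, incubate for 30 minutes at 55 °C, and proceed directly to the beads.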